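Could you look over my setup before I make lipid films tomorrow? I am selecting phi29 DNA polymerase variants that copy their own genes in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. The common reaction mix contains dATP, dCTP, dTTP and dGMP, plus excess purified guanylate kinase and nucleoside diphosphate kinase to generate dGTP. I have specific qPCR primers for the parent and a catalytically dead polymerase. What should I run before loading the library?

Make your usual films. I would add cholesterol and test for cross-feeding if the encoded enzyme made the nucleotide, since escaped product could then rescue inactive neighbors. Your kinases come with the common mix, so every genotype gets dGTP anyway. What differs is the polymerase, which is too large to cross the membrane.

Run an ordinary mock selection with premixed parent and dead templates at low occupancy, with DNase outside. Divide the parent's fold amplification by the mutant's. If enrichment is reproducible and recovery is adequate, load the library.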